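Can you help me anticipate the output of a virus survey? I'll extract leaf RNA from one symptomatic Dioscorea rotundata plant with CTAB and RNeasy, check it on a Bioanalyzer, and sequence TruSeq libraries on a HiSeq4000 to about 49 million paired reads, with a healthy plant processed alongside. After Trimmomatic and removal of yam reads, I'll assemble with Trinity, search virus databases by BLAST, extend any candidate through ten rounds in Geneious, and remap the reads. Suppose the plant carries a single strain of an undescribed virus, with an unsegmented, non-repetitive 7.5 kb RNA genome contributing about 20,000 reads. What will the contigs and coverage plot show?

Following the viral RNA through your workflow, CTAB and RNeasy should retain a 7.5 kb molecule, and trimming and yam subtraction should remove little of it. The main place to lose material is library selection. Poly(A) capture would largely miss a non-polyadenylated genome and favour the 3′ end of a polyadenylated one, whereas ribosomal depletion gives more even coverage. Your 20,000 reads mean that enough got through, so this mostly affects the plot's shape. Assuming 100–150 bases per read, mean depth is roughly 270–400-fold, or double that if you mean pairs.

Could assembly invent the genome? False joins generally need repeats, related strains or thin coverage, and you have one non-repetitive strain at high depth. Ten extension rounds could append a stray sequence at an end, but remapping would expose that as an abrupt loss of depth and spanning pairs. Integrated viral sequences occur in yam, but are mainly badnaviral and would not readily mimic a continuous RNA virus genome absent from the healthy plant.

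You should get one near-complete contig of about 7.5 kb, or a few overlapping pieces that merge in Geneious. Expect continuous coverage averaging a few hundredfold, with peaks and troughs from priming bias, tapering at the ends, and possibly a 3′ rise. The healthy plant should give essentially no matching reads. Translated BLAST will probably identify a relative through the replicase. Only the extreme termini are likely to be missing, and RACE would complete them.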